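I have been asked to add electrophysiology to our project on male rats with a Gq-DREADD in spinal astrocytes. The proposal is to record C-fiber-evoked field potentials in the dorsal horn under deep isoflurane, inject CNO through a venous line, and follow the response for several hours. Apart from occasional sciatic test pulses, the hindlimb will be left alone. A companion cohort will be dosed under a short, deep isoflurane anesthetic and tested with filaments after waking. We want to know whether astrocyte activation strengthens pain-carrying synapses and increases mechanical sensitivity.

Above all, I need to stimulate the touch fibers while CNO is acting. In an anesthetized male rat, CNO alone weakens C-fiber synapses for hours, whereas CNO paired with low-threshold Aβ input strengthens them. The proposal as written would give me depression, and I might wrongly decide that these astrocytes only dampen pain transmission.

I will set up the recordings in this order.

First, I will calibrate the sciatic stimulus to recruit Aβ fibers without C fibers, starting at 100 mV with 0.1 ms pulses and adjusting for my electrodes.

Second, I will collect a stable baseline of C-fiber responses with the usual test pulses.

Third, I will give CNO intravenously at 3 mg/kg and pair it with five minutes of 50 Hz stimulation at the calibrated intensity.

Fourth, I will follow the potentials for several hours and express them relative to each rat's baseline.

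Fifth, I will run CNO alone, stimulation alone, and the paired treatment in control-vector rats. The stimulation by itself leaves synaptic strength unchanged, so a drift in that group would send me back to check the intensity and the stability of my preparation.

The companion cohort needs changing too. Rats dosed while lying untouched under brief, deep isoflurane keep their normal mechanical thresholds after waking, although the same dose given awake makes them hypersensitive. Either the lack of touch and movement during activation or a direct dampening of the signaling by isoflurane may be responsible. Giving every group the same anesthetic would not rescue the response.

For behavior, then, I will inject conscious DREADD and control-vector rats with 3 mg/kg intraperitoneally and let them move about. I will measure von Frey thresholds at baseline and about 1.5, 4.5, 24 and 48 hours, expecting recovery by roughly two days. Heat thresholds do not shift, so I will skip that assay. I am rewriting the proposal with paired stimulation for the recordings and awake dosing for the behavior.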